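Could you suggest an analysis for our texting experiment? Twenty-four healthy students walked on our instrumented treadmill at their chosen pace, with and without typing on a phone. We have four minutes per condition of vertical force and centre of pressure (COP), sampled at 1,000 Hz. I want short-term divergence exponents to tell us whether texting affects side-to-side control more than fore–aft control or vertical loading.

The usual approach fits every signal over one step or stride, but that would compare unlike portions of your curves. Vertical force finishes its steep climb in about 0.5–0.75 stride, while side-to-side COP needs 1.5–2 strides. Fore–aft COP takes longest even though it cycles with each step, so scaling the window to the period also fails.

Let each curve set its own limits. Resample 150 unfiltered strides to 200 points per stride, and embed each signal using its first mutual information minimum and a dimension checked by false nearest neighbours. Follow neighbours from separate cycles until their mean natural log distance, y, levels out. With R = max(y) − y(0), fit a line from where y first reaches y(0) + 0.1R to where it first reaches y(0) + 0.9R. Its slope is your exponent per stride.

The timings rest on limited evidence, so overlay the lines to verify that they cover the steep climb rather than a long, slow tail. Vary the thresholds and curve length, test speed as a covariate, and keep conventional slopes for comparison with the literature.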